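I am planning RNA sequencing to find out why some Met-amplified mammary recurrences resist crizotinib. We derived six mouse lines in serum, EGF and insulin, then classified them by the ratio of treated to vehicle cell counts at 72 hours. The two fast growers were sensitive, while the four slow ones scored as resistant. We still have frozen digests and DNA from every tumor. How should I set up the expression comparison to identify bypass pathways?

Recheck the resistant labels before sequencing. Your slow lines may lack HGF, which Met can require even when amplified and which your additives may not replace. When controls hardly divide, the treated-to-vehicle ratio sits near one even for susceptible cells. Your resistance signature could then simply describe ligand starvation.

First, rederive the lines with 250 ng/mL HGF from the moment of plating, alongside smaller cultures lacking it. Compare Met copy number with the tumor DNA, since non-amplified cells could take over.

Next, repeat the 72-hour assay with four arms: vehicle, HGF alone, 500 nM crizotinib alone, and the combination. Include a non-amplified line and express growth as log2(final count/starting count). Call a line resistant only if it keeps dividing under drug, relative to a growing HGF-matched control, while phospho-Met is suppressed.

Finally, sequence any groups that remain, comparing them in matched media. Retain the HGF-free arms, because ligand can blunt inhibition in independent lines. Reports conflict and the frequency of HGF dependence is unknown, so determine it separately for all six.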